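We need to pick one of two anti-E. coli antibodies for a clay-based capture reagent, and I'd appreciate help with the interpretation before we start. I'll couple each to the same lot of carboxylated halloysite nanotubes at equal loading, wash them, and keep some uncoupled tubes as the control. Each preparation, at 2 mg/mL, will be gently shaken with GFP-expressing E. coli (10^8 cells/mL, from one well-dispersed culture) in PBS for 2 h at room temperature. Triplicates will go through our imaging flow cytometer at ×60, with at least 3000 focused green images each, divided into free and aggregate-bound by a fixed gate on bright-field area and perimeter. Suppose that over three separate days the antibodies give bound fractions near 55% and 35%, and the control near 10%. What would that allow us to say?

Let's start with what the gate sees. A green object with a large bright-field outline counts as bound, so we could be fooled by a bacterial clump or by a free cell passing beside a clay aggregate. At these concentrations, some coincidences will happen. But the control has the same culture, clay concentration and gate, so its 10% already includes ordinary clumping, coincidence and nonspecific sticking. We would need an extra 25 and 45 percentage points of false events to explain the antibody results, and 20 points to explain the gap between them.

Could the antibodies create that extra error? Free antibody might agglutinate bacteria without any clay, but we have coupled it and washed the tubes, so little should be in solution. Coating might also alter clay aggregation, but two antibodies at equal loading on the same lot are unlikely to change chance overlaps that much. We also have the images, so we can readily check that the gated objects are bacteria on clay.

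Next, we should consider what the percentage counts. An aggregate carrying several bacteria is one event, while a bacterium carrying a few small tubes may be scored as free. Both tend to understate capture. They make the numbers fractions of green events, which need not equal fractions of cells, but they would reverse our ranking only if the weaker-looking preparation packed substantially more cells into each aggregate. Nothing here suggests that.

We can therefore say that both antibodies give capture well above bare carboxylated tubes, and that the 55% antibody makes the better reagent under these conditions, consistently over three days. That is the one we should pick. The conclusion applies to this strain and coupling method in PBS, and it does not establish higher intrinsic affinity, since orientation, survival of coupling and antigen accessibility all contribute.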